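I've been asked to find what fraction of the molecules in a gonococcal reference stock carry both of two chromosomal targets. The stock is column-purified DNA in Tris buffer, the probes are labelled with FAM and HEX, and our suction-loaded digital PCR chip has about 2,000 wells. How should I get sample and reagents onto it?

I'll be inferring that two things belong together because they land together. That fails whenever a reagent breaks their container before the liquid is divided. Live gonococci would raise this problem: they can lyse in PCR mix and scatter their targets, so they go into the wells first, followed by mix and oil.

But that requires a cell to break, and this stock has already been extracted. Any targets still linked are joined by the DNA backbone, which master mix leaves intact during setup.

I'll premix as usual, then. I'll dilute the DNA, combine it with master mix at a final 1x, load, seal and cycle.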